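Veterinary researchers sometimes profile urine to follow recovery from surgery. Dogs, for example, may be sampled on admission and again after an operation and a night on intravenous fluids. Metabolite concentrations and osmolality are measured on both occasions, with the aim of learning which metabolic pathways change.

Fluids can dilute urine greatly, and dividing by osmolality corrects only values that dilute with it. If osmolality falls to a quarter, a noise floor or substituted constant appears to quadruple. Before dividing, therefore, inspect each metabolite's peaks in the most dilute postoperative samples and confirm that it remains quantifiable. Then plot log raw concentration against log osmolality, across and within sampling occasions. Normalize measurable metabolites whose slopes are near one, allowing for uncertainty because no validated cutoff exists. Exclude unreliable metabolites, and examine those that stay flat without division.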